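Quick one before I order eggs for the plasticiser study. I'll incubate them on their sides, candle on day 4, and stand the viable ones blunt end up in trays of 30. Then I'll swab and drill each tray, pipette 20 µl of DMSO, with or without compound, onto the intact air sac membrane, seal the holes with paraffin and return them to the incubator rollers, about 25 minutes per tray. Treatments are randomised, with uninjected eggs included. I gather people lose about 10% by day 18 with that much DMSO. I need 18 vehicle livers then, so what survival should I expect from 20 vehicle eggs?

Even at 90% survival, twenty eggs give eighteen livers only on average, and the chance of getting at least eighteen is about two in three. So there is already no margin, and I still need to ask whether that 10% loss applies to this procedure.

Infertility is mostly removed by candling, provided the twenty are counted afterwards. Swabbing and sealing should keep infection low, and 25 minutes of cooling is usually tolerated. The volume also sounds modest for a whole egg, but that assumes the DMSO is diluted before it reaches anything sensitive.

Where is the embryo when the drop lands? On day 4 the yolk can still rotate, carrying the embryo to the highest point. Standing the eggs blunt end up should therefore bring the embryo and its vitelline vessels just beneath the air cell. The intact membrane is thin and offers little barrier to DMSO, and the eggs stay upright while the tray is finished and sealed. Neat solvent could thus sit over a tiny embryo and its exposed circulation for many minutes. A loss figure from dosing before incubation, or from eggs promptly laid flat, would not carry over. Randomisation would spread this injury evenly, and uninjected eggs would reveal it only after the vehicle group was lost.

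I therefore expect survival well below eighteen, and losing half or more would not surprise me, mostly within a day or two of dosing. I am fairly confident of the direction, but cannot give a reliable percentage.

I would dose, seal and turn each egg onto its side immediately, so the embryo moves away from the drop. Before the main order, pilot that handling with about twenty vehicle eggs and size the group from their survival. If it reaches 80%, about 28 viable eggs would comfortably cover eighteen livers.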